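The liquid around a young brain organoid fed the thyroid hormone T4 may contain no detectable T3, its active form. Break up the tissue, though, and the converting enzyme is plainly there. The cells possibly keep or destroy the product before it can get out.

Bacteria that cut the sugar polymer levan can be overlooked too. Investigators watch for clear patches in agar, but clearing probably requires extensive digestion, and an active colony may produce only haze. Either way, the event can happen without the sequel that would announce it.

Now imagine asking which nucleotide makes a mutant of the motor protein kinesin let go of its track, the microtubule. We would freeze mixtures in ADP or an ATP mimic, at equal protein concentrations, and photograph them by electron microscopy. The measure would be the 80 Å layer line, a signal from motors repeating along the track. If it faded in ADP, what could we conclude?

Here too, detection hangs on a further condition, so silence has two possible meanings. As the hormone must escape and the agar must clear, attached motors must sit in regular positions. A nucleotide can change how firmly they sit. In a simple model, a full coat wobbling by 15 Å gives the same signal as a rigid half coat. We might announce that ADP releases a motor that actually hangs on.

The fading alone shows only that occupancy or order has fallen. To learn which, align and average the images themselves, and compare the material outside the microtubule wall with bare and fully coated controls. Then spin the microtubules down in the same ADP buffer and see whether the motor comes along, including a tube without microtubules. Plenty of motor density with a faint line means that the motors are bound but disordered.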